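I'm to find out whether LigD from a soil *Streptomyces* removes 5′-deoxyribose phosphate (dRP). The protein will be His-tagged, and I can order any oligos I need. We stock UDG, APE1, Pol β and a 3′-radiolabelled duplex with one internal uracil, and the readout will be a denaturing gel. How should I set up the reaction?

I'd be lifting one reaction out of a pathway. Isolated steps can look feeble when their neighbours normally supply contacts or hold things in shape. HIV serology has a version of this: antibodies that neutralise through one envelope sugar site often resist capture by the isolated subunit, possibly because they prefer the assembled envelope, and so get undercounted.

What would my isolated subunit be? Cutting our duplex with UDG and APE1 leaves the dRP beside a one-nucleotide gap. Since lyase chemistry needs no metal, I could easily omit metal and nucleotides, leaving that gap open. Pol β would work anyway, and I might write off a real lyase.

*Bacillus subtilis* LigD releases dRP detectably only once the gap is filled, apparently because the upstream end must abut the downstream duplex. For my protein that's only a suspicion, so I'll compare substrates.

The gapped DNA gets 0.6 mM MnCl₂ with no nucleotide, 10 µM templated dNTP or 10 µM templated NTP. I'll also order two adjacent strands covering the whole template, with an extra unpaired 5′-phosphorylated deoxyuridine on the downstream one. UDG alone turns that into a dangling dRP at a nick. Release there, with none at the open gap, would point to the same requirement.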